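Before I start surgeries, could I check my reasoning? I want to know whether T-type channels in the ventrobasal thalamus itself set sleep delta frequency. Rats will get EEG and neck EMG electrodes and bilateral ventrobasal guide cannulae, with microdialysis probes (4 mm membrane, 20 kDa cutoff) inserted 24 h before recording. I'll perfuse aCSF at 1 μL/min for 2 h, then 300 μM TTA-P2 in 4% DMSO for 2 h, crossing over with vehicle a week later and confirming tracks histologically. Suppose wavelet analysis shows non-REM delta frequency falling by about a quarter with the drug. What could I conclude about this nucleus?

Reverse dialysis releases drug along the whole membrane and keeps replenishing it, so the blocked territory extends to wherever the concentration falls below the effective level. TTA-P2 blocks T-type channels at roughly tens to a hundred nanomolar. If tissue beside the probe sees about a tenth of your 300 μM, that is still a few hundred times what is needed.

How far might it get? For a small molecule in brain, two hours of diffusion gives a rough scale of 1 to 2 mm. Tissue binding and clearance into blood will shorten that for a lipophilic drug, but you have a large concentration excess, and the reticular nucleus directly borders the ventrobasal complex. The posterior and ventrolateral nuclei do too. All have T-type channels and take part in sleep rhythms, so spread could produce the very effect you are measuring.

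Then there is the probe itself. The rat ventrobasal complex is only about 2 mm deep, so roughly half of a 4 mm membrane will be dosing other structures from the start. Your vehicle crossover controls for DMSO and perfusion, and histology locates the probe, but neither shows where the drug acted.

So a fall of a quarter would support the conclusion that T-type channels in and around this part of the thalamus help set delta frequency. It would not single out the ventrobasal complex.

I would change the design before surgery. Use a 1 to 2 mm membrane, and run a pilot recording burst firing at several distances to find a concentration that blocks ventrobasal bursts while sparing the neighbours. Add animals with deliberately offset probes. If the claim must be about this nucleus alone, a local Cav3.1 knockdown with mapped expression is stronger, particularly as reticular neurons rely on Cav3.2 and Cav3.3 instead.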